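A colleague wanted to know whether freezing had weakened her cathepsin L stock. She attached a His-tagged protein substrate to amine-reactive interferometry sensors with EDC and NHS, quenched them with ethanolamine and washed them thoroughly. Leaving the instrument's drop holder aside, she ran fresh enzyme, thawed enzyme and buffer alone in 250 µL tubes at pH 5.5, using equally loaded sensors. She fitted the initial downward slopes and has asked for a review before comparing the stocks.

Keep the tube measurements and compare the stocks as she planned. For each trace, take −Δsignal/Δtime over the early linear stretch and subtract the buffer rate. Then divide the thawed enzyme's rate by the fresh enzyme's rate to get the fraction of activity retained.

An acidic buffer and a His-tagged substrate do make it worth asking what holds the protein on the sensor. When the anchor is Ni-NTA, a pH near 5.5 loosens the tag, and intact substrate leaches into a tube at a few percent per minute. That inflates uncorrected rates. The remedy in that case is to follow the tube wash with a final wash and digestion in 4 µL drops, where the baseline should be level.

Her EDC and NHS coupling, however, made covalent amide bonds. These are stable at pH 5.5, and no nickel binding is involved, so repeating the work in drops would fix nothing. She needs only the ordinary checks that inhibited enzyme gives a nearly flat trace and that rate is proportional to enzyme concentration.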